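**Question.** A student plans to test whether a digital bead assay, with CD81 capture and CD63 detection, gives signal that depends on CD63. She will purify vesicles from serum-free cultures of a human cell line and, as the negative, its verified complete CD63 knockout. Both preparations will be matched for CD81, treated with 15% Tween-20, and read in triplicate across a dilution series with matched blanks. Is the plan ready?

**Model answer.** A negative that has been through a destructive step invites scrutiny, because an assay may recognise the wreckage as readily as the original. With ordinary plasma vesicles, this detergent can increase the reading almost threefold, probably because one vesicle becomes several fragments that each display both proteins.

That requires both proteins to be there at the start. This negative has no CD63, and there is no serum to supply any. However finely its vesicles are divided, no piece can carry the pair, so the control does not depend on lysis at all.

The plan is ready. She should run it as written, and take a clear parental signal, with the knockout near the blank, as evidence that detection depends on CD63.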